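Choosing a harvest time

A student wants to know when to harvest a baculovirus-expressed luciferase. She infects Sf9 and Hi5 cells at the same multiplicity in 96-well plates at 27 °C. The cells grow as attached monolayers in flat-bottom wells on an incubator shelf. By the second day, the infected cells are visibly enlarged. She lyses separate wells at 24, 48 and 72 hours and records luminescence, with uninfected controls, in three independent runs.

Expression readings from suspension cultures are comparable only if the cells stay suspended, and larger cells sink faster, in proportion to diameter squared. This matters in 2-mL, round-well, U-bottom plates on a 3-mm orbit. There, Hi5 and swollen, infected Sf9 need about 1,200 rpm, and a lower speed chosen with healthy Sf9 endangers both amplification and expression.

The student's cells, however, are attached monolayers. They are meant to lie on the bottom, spread beneath a shallow layer of medium. Their enlargement is an ordinary sign of infection and gives no reason to shake the plates or distrust the readings.

She should proceed with the standard time-course analysis. After confirming that the signals lie within the reader's linear range, she subtracts the matching uninfected background and averages replicate wells within each run. She then plots the mean and spread across runs against time for each cell line. The harvest time is the one with the highest reproducible activity, and the earlier time is preferable when two are similar.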